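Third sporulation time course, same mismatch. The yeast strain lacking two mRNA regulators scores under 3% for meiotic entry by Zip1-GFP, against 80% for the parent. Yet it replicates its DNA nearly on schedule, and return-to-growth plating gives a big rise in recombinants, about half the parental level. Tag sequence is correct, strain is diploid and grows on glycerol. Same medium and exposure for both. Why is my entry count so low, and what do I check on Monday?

Your cells are probably entering meiosis, given the replication and recombinants, and Zip1-GFP is missing them. Most likely the regulators are needed to make Zip1 protein. Alternatively, Zip1 is made but assembles poorly, or accumulates late.

On Monday, blot both strains for GFP at 0, 2, 4, 6 and 8 hours, adding a late sample and saving RNA. Little protein despite normal ZIP1 mRNA suggests poor translation or stability, while low mRNA suggests transcription or decay. Normal protein points to assembly, so stain spreads for Zip1. If you can, include untagged strains with anti-Zip1 to expose a tag-specific effect.

Meanwhile, score entry by Hop1 or Rec8 staining, with Dmc1 foci as backup in case those are affected too, and follow divisions by DAPI.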